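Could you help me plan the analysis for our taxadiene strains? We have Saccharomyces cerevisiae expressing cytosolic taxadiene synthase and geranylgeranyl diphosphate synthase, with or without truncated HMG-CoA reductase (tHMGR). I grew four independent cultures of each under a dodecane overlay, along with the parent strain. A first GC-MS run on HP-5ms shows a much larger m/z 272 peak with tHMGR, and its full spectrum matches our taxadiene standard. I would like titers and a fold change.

An ordinary calibrated comparison will do this job.

A larger peak after adding tHMGR needs special care in Nicotiana benthamiana. In that plant, the enzyme raises a native compound that nearly coelutes with taxadiene and shares m/z 272, 257, 122 and 107. Exposing it takes a control with tHMGR but no synthase and a look at ions 218, 203, 175 and 147. Your extracts come from yeast, so that leaf background is absent, and your spectrum matches the standard. Your synthase also sits in the cytosol, where the mevalonate pathway supplies its precursors, so a real gain is expected.

1. Harvest all cultures at the same time. Record culture volume, overlay volume and cell density, and centrifuge to obtain a clean dodecane layer.
2. Dilute equal portions of overlay in hexane containing a fixed concentration of your internal standard.
3. Prepare at least five taxadiene standards spanning the sample range, with the same dodecane and internal standard content.
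4. Run the samples in random order on your existing program, including solvent blanks, the parent strain and a repeated midrange standard.
5. Confirm retention time and spectrum as you normally would. Integrate m/z 272, with 122 as a qualifier, and divide by the internal standard area.
6. Read concentrations from the calibration curve, diluting and rerunning any sample above its range.
7. Calculate titer as measured concentration × dilution factor × overlay volume ÷ culture volume. Also express it per unit of biomass, in case the strains grew differently.
8. Divide the mean tHMGR titer by the mean titer without it. Give a confidence interval based on the four independent cultures per strain, averaging any repeat injections first.

You can report the resulting ratio as the effect of tHMGR on taxadiene production in your strain.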